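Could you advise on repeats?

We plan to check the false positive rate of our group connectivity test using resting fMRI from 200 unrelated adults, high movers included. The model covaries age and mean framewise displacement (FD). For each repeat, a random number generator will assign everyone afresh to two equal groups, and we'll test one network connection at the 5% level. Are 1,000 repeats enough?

Your model represents each person's motion history by its average, which ordinarily calls for care. An average leaves out the pattern of a disturbance, and if that pattern travels with group membership, it can masquerade as a group effect. Real groups with similar mean FD can differ in motion's spikiness, spectrum or persistence, which is why trait comparisons need several motion components and a residual test.

That confounding requires a systematic link between membership and movement. Your random labels have none. Imbalances in individual splits are part of the chance variation you want to count.

Keep mean FD and run the 1,000 repeats. A calibrated test should reject about 50 times, with a standard error near seven, which is adequate for detecting substantial miscalibration.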